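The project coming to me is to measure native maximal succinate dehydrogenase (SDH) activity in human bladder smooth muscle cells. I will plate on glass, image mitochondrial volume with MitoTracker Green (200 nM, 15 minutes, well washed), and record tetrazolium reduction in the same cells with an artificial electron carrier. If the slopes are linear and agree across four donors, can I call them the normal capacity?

All four cultures would have a reporter lodged where the measured work is done. Whatever it changes, it can change reproducibly, so agreement says nothing about the undisturbed state. I think of EdU, a label for DNA copying that normal yeast tolerates but that, for unknown reasons, hampers copying in a chromatin mutant. Being routine is no guarantee.

Here the dye could be hampering SDH, and I would publish a depressed rate as normal. That remains a suspicion for bladder, but in airway smooth muscle this MitoTracker Green exposure does cut activity, and washing and the carrier fail to protect it.

I could therefore claim only the capacity of stained cells. I'll assay unlabelled sisters to get the native rate and size any bias. For paired measurements I'll transduce for 24 hours with matrix-targeted GFP, which leaves airway SDH detectably unchanged, and verify that here with 20–30 cells per group. Every donor will need GFP, since its volume densities come out higher than MitoTracker's.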